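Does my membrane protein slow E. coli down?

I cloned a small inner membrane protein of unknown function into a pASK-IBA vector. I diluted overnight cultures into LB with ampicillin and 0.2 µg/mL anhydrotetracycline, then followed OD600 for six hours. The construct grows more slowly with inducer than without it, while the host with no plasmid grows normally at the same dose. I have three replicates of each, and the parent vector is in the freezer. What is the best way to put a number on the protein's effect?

Curves like yours arise from everything the inducer does to a plasmid-bearing cell, and making your protein is only part of that. Anhydrotetracycline present from inoculation can slow E. coli carrying even an empty tet-inducible vector. Plasmid-free cells can be unaffected, so your control cannot exclude this.

Your present comparison may therefore exaggerate the effect. Simply adding an empty vector could mislead you the other way, because an already slowed control can hide real inhibition. The most important change is to induce later.

1. Start at least three independent cultures each of the construct and parent vector in the same host. Keep the plasmid-free control, without ampicillin.
2. Dilute to OD600 0.05 and grow without inducer.
3. Split each culture when it reaches 0.5. Give one half 0.2 µg/mL anhydrotetracycline and the other half solvent.
4. Read immediately and every 30 minutes for four hours, diluting samples into the photometer's linear range.
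5. Growth will soon leave exponential phase, so count doublings at a time chosen beforehand, such as two hours: D = log2(final OD / OD at induction).
6. Calculate ΔD = D(induced) − D(uninduced) for each culture. A more negative ΔD for the construct than for the empty vector indicates inhibition, and the gap is your number.

Before trusting it, confirm that the two empty-vector curves overlap. If they separate, reduce the dose or induce later still, and check that the protein is made. Look for filaments under the microscope, since they distort OD. If an inhibitory construct has a bulky fusion, repeat with a small tag.

Late induction can miss mild effects. For a longer window, induce the empty vector at 0.1, 0.25 and 0.5, and take the earliest density that leaves growth unchanged. The mechanism is unknown and support for 0.5 is narrow, so let your own control decide.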